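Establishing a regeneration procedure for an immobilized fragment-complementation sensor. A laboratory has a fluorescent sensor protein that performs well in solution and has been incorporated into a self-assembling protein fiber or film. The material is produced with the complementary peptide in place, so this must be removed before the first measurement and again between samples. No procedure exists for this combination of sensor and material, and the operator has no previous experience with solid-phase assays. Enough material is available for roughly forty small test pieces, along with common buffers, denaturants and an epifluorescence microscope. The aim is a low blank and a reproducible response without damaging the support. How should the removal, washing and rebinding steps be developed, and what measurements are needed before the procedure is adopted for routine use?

Find the mildest treatment that removes the peptide, judging it by recovery on rebinding. Check the scaffold's charge first, since a positive one may bind negative residues around the emptied pocket and block it. If it is positive, start with 1.25 M NaCl throughout stripping and refolding to screen that attraction.

1. Use twelve pieces to compare glycine at pH 2.5, 6 M urea and 3 M guanidinium chloride, each for three five-minute washes, against buffer alone.

2. Wash into pH 8 buffer with 150 mM NaCl, or the high salt, until fluorescence stabilizes, then follow rebinding with 10 µM peptide in assay buffer. Brightening without peptide suggests incomplete removal.

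3. Use ten pieces to refine timing and salt. If recovery is poor, try gradual denaturant removal and 0.5 to 1.5 M NaCl, with and without peptide, since too much salt can raise the blank.

4. Use the remainder for five cycles, a concentration series, and unrelated-peptide and bleaching controls.

Anchor the pieces, keep them wet, fix the exposure, and check for swelling and protein loss. Reasonable acceptance targets are a stable blank and responses repeating within 15%. Otherwise, strip once and use pieces singly.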